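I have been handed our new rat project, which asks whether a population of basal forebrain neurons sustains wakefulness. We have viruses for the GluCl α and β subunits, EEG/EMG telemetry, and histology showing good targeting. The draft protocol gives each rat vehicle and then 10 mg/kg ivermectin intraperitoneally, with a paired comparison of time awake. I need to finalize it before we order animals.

My first question is what this injection would do to a rat with no working channel. In mice, 10 mg/kg can itself increase wakefulness and cut NREM and REM sleep. If rats respond similarly, the drug could cancel the sleepiness I expect, or even make these cells look sleep-promoting. Pairing with vehicle cannot separate those effects.

I cannot simply choose a tiny dose, either. In mice, 5 mg/kg can silence cells without detectably disturbing control sleep, while 2.5 mg/kg may leave sleep unchanged even with both subunits. That window rests on thin evidence with propylene glycol as the vehicle, so I must find our own.

1. I will prepare controls with identical surgery but only the β subunit, which cannot form a functional channel.
2. I will record their baseline for 24 hours, then at least 48 hours after each candidate dose, starting at 5 mg/kg if our veterinarian agrees. I will reject any dose that shifts a sleep state, and require confidence intervals that exclude changes as large as the one I seek.
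3. I will verify silencing in two-subunit rats on the second day, using electrophysiology or c-Fos with a cell-type marker.
4. Both groups will receive vehicle first and ivermectin later, at the same circadian time, with four days of recording. I will analyze each day's light and dark phases separately so that averaging does not hide a delayed effect.
5. I will calculate (ivermectin − vehicle) in two-subunit rats minus (ivermectin − vehicle) in controls, and test the group × treatment interaction.
6. If we add sleep deprivation, I will repeat the drug-only control under that challenge, because normal baseline sleep does not guarantee normal recovery.

The animal order must therefore include controls, and their dose recordings come first.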